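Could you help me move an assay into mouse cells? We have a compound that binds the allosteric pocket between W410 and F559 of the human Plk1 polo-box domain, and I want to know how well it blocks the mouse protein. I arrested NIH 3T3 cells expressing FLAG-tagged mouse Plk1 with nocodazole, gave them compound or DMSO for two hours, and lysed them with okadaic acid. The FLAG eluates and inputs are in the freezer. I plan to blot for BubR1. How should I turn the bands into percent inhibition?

Probe those samples for phosphorylated PBIP1, also called CENP-U, and base your number on that. BubR1 docks only after Cdk1 phosphorylates it. Inhibiting Plk1 can erode that phosphorylation, probably because Plk1 helps keep Cdk1 active. A third to over half of the BubR1 signal can vanish without any competition, even with nocodazole and okadaic acid. PBIP1 is primed by Plk1 itself.

1. Choose an antibody that recognizes phosphorylated mouse PBIP1 and a gel that resolves its slow-migrating forms.
2. For each eluate, calculate R = background-subtracted slow PBIP1 signal / precipitated FLAG-Plk1. Then calculate F = R(compound) / R(DMSO). Apparent inhibition is 1 − F.
3. Quantify the slow and fast forms separately in the inputs, since a steady total can conceal lost priming. If the slow form declines, repeat with less compound or a shorter exposure.
4. Build a bait that resists the compound. Human F559D serves for this pocket, so align the proteins and change the equivalent mouse residue. Confirm in vitro that the mutant binds phosphopeptide and keeps doing so with compound present. A mutant that cannot bind partners would tell you nothing.
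5. Run both baits side by side. Direct blockade should lower F for wild type while leaving it near 1 for the mutant. Anything lost from a fully resistant bait is indirect or off-target.
6. If necessary, estimate direct inhibition as 1 − F(wild type) / F(resistant). This correction is untested and assumes equal, multiplicative indirect effects in both lines.

Keep the input check even if the mutant looks perfect, because resistant Plk1 can go on priming PBIP1 when wild type cannot.

This advice rests on narrow evidence from human cells, and results differ between laboratories. Use your BubR1 antibody on the resistant-bait eluates to see whether the indirect loss occurs in your fibroblasts.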